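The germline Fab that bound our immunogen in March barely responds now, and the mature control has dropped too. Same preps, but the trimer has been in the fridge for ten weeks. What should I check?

I'd suspect the trimer first. Ten weeks at 4 °C is long enough for some trimers to open, dissociate, aggregate or get clipped, and a weak germline interaction usually disappears before the mature one does.

The quickest test is to thaw a frozen aliquot, ideally from the March batch, and run it beside the fridge stock against both antibodies, using fresh buffer and a new chip or sensors. If binding returns, retire the fridge stock and carry on. If you have nothing frozen, start an expression now.

If you can't make that comparison or it doesn't settle things, check these in order:

- The trimer may have lost its native structure. Compare SEC with the original trace, looking for earlier aggregates or later protomers, and run reducing SDS-PAGE for clipping. An opened trimer can look normal on both, so also test a quaternary-specific antibody and one against a normally hidden epitope. Opening or clipping calls for a new prep.
- There may be less trimer in solution than you think. Look for cloudiness, spin for ten minutes at top speed and remeasure A280. If what remains is intact, correct the concentration, but discard anything with microbial growth.
- The assay may have drifted. Compare loading levels with March and run an unrelated binding pair using the same capture chemistry. If that is also low, replace the surface and capture reagents. Poor loading of the trimer alone could mean a clipped tag.
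- The antibodies may have deteriorated, although both failing together is less likely. If they also bind fresh trimer poorly while another antibody binds well, check them by SEC and use new aliquots.

Repurifying by SEC can tide you over if aggregation is the only problem, but I wouldn't report germline affinities from that material. Snap-freeze the next batch in single-use aliquots at around 1 mg/mL, store it at −80 °C, and confirm that one thawed aliquot retains binding.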